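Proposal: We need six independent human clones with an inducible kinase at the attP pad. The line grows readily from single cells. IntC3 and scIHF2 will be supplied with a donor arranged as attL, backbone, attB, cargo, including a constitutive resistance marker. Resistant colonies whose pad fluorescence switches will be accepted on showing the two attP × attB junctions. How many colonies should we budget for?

Review: Losses during cloning usually dominate such budgets, but this line tolerates it well. The estimate depends more on the acceptance rule, which admits one outcome from a substrate that allows several. If the enzyme mostly makes something else, the pass rate measures the rule's blind spot, and a larger sample does little good. Here, clones entering through the donor's other site, attL, would all fail despite carrying the kinase at the pad. You could exhaust any budget without reaching six.

IntC3 in fact shows an unexplained preference for attP × attL over the natural pairing, with no prior loss of backbone. Rewrite the criterion around the order pad promoter, attP, backbone, attB, cargo, attL, pad reporter, testing promoter to backbone and distal cargo to reporter. Because support comes from a single locus, keep the attB assays and add one for backbone-free insertion. Then allow for only about a third of resistant, switched colonies being confirmed. Eighteen would give six on average, so pick about thirty, and schedule subcloning, junction sequencing and a Southern blot.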